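A fly embryologist would naturally assume that the marker Eagle picks out four neural stem cells per half-segment, as the classical list says. The thorax, however, has a fifth, sitting where the cell NB3-3 lies in the abdomen. Marker and position agree on the wrong cell, which a stain for Msh exposes.

A hearing researcher might likewise trust the synapsin promoter to confine a delivered gene to neurons. In newborn gerbil cochleae it can also label most inner hair cells, possibly because the local dose is high. Thin sections contain too few hair cells to make this obvious. Both labels seem exclusive because something else that carries them is overlooked.

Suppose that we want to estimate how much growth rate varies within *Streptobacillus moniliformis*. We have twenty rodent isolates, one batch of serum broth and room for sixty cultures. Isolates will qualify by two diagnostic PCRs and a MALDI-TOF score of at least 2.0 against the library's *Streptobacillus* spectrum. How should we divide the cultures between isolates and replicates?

The design depends on an admission rule with just one candidate name. Such a rule can admit neighbours that were never considered. The spectrum corresponds to Eagle or the promoter, and an unlisted sister species to the extra cells. The PCRs, like position in the embryo, can agree with the mistake. Any growth difference between species would then be counted as variation within one, however many replicates we ran.

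A *Streptobacillus* with only about 89% genome identity can pass all three tests even though more distant relatives score poorly, so together they establish only the genus. Findings differ among laboratories, and this collection needs its own check. Before allocating cultures, build a bootstrapped tree from concatenated *groEL*, *recA* and *gyrB*, including type strains and confirmed isolates. Keep those inside the *S. moniliformis* cluster, settling doubts by average nucleotide identity, with a boundary of 95–96%. Then divide the sixty cultures equally among the confirmed isolates.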